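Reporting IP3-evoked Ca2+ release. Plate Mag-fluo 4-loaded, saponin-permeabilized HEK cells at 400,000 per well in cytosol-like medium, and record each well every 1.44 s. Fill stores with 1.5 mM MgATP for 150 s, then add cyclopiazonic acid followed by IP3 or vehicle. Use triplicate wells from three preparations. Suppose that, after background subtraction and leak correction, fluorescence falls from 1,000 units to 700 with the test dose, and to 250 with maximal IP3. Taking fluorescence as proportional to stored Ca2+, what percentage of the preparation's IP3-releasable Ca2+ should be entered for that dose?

I need the IP3-releasable pool as my denominator. Maximal IP3 removes 1,000 − 250 = 750 units, and the test dose removes 300. The remaining 250 units lie outside that pool.

If this entry later proved misleading despite good vehicle and maximal controls, where would I look? Those controls cannot see how release is distributed among 400,000 cells. Every cell might release 40% of its pool, or cells holding 40% of the pool might empty while the others do nothing. Some variation between cells is likely, but even that extreme leaves the total unchanged, because the well sums fluorescence that is proportional to Ca2+. It would matter only if I claimed partial release within individual cells, and the question concerns the preparation.

I also consider whether reuptake could hide more of the submaximal response than the maximal one. Cyclopiazonic acid inhibits the pumps before IP3 arrives, and the leak this exposes has already been corrected, so I see little room for that bias.

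I would enter 300/750, which is 40% of the preparation's IP3-releasable Ca2+.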